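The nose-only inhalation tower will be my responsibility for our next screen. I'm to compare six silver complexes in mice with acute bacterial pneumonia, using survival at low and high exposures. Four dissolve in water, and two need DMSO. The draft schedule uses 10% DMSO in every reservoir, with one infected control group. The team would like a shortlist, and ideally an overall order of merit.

What goes in the reservoirs matters most. When SCC1 and SCC22, both water-soluble silver carbenes, are nebulized for mouse Pseudomonas pneumonia, their benefit declines with dose in 10% DMSO but holds or rises in water. A high dose should add about 70 survival points in water and only 20 or so, possibly none, in DMSO. Cohort and inoculum differences could contribute, but the likely explanation is that DMSO interacts with dose. Our drug-free control couldn't correct for that. With different complexes and this tower, I'd need to check before calling DMSO neutral.

First, I'll dissolve the four soluble complexes in sterile water at both doses. Water is workable, even without proof that it wins head to head.

Second, I'll dissolve the other two in DMSO and dilute with water to the lowest shared percentage that keeps both top doses dissolved.

Third, each vehicle gets a concurrent infected sham on the tower. If a drug-free vehicle needs tonicity to nebulize, I'll add dilute phosphate buffer at 1 mM Na2HPO4 and 0.2 mM KH2PO4.

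Fourth, I'll subtract matching sham survival from each treated group's survival. Should a DMSO compound do worse at its high dose, I'll check toxicity in airway cells and then try a DMSO-free preparation, perhaps nanoparticles, before giving up on it.

An overall order would need a preliminary run. One soluble complex would go through the tower at both doses in both vehicles, with both shams, using a single cohort and inoculum. I'd calculate DMSO benefit minus water benefit at each dose, and merge the rankings only if both confidence intervals excluded a difference that would change our selection.

The shortlist doesn't require those extra animals. I'll rewrite the schedule with two vehicles and two shams, and give the team two separate rankings.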